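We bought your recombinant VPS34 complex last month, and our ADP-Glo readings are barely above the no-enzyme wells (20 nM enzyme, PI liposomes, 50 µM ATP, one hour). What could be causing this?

The likeliest cause is the liposomes, since VPS34 complexes are very sensitive to membrane curvature and packing. First, though, check that 5 µM ADP with 45 µM ATP reads well above 50 µM ATP alone in your buffer. If it doesn't, start at point 3.

1. The liposomes may be too large or rigid. Try fresh vesicles of 20% unsaturated PI, 10% DOPS, 20% DOPE and 50% DOPC, sonicated or extruded at 50 nm, at 0.2 to 0.5 mg/mL.

2. The buffer may lack manganese, which stimulates VPS34 in vitro. Start with 50 mM HEPES pH 7.5, 100 mM NaCl, 2 to 5 mM each of magnesium and manganese chloride, and 0.5 mM TCEP.

3. Background may be hiding the signal. Use the kit's ultrapure ATP, allow the full 40 minutes for depletion, and include magnesium, which detection requires.

4. There may be too little active enzyme. Titrate a fresh aliquot from 10 to 200 nM at 30 °C with 0.1 mg/mL BSA to limit adsorption, avoiding repeated thawing.

To separate these on one plate, compare your liposomes with sonicated PI:PS, each with and without manganese. A 1 µM SAR405 control will confirm that the signal comes from VPS34.

If it stays flat, send us the lot number, storage history and raw readings so we can investigate the batch.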